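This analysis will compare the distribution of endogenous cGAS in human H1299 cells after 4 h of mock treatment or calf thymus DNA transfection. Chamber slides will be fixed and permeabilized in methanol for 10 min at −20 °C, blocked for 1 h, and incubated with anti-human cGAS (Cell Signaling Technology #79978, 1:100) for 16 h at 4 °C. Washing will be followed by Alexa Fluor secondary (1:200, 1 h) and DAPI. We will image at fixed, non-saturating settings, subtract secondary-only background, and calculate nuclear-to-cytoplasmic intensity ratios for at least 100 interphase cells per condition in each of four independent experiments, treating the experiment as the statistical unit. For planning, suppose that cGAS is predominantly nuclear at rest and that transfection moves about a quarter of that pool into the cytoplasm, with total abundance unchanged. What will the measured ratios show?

The two conditions differ in what cGAS is bound to as well as where it sits, so fixation losses need not cancel. Methanol could retain chromatin-bound and transfected-DNA-bound cGAS better than the free cytoplasmic protein in mock cells. That would exaggerate a real shift, however, and erasing it would require losing nearly all the relocated protein. This is unlikely, since cold methanol precipitates most protein in place.

Transfected DNA also stains with DAPI, so cGAS-rich foci beside the nucleus could be counted as nuclear. Most would have to be misassigned to hide the change, which sensible nuclear masks will prevent. Finally, secondary-only subtraction leaves any nonspecific primary staining behind. This could compress the difference, but would conceal it only if it overwhelmed the specific signal.

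You should see a lower nuclear-to-cytoplasmic ratio after transfection, with somewhat dimmer nuclei and brighter, probably punctate, cytoplasm. The ratio should fall by more than a quarter because the denominator rises too. For illustration, an 80:20 distribution becomes 60:40, taking the integrated ratio from 4 to 1.5. Mean-intensity ratios will have different absolute values, and background may soften the fall, but nuclei will probably remain the brighter compartment. Measure the whole cytoplasm so that the foci are included.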